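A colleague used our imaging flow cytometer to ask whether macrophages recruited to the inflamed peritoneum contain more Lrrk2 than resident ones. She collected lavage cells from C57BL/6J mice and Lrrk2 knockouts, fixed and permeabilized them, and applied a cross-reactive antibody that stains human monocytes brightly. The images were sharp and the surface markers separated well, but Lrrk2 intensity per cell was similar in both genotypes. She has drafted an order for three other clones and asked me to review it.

I would spend the money on mice. Mouse macrophages in culture have about one-fifth of the human amount of LRRK2, so even a good antibody may give only background, and imaging the cells does not remove that shortage. Order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages approach human levels. Stain them beside knockouts and nontransgenic littermates, confirm separation on this instrument, and subtract the knockout median for each population. If only transgenics separate, native protein is below detection. Report the results as overexpression measurements.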